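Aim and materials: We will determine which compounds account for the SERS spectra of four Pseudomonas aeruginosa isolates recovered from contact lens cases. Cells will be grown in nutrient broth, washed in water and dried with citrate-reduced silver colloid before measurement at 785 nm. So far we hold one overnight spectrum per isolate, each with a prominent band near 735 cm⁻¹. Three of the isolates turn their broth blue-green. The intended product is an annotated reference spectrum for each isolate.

Each isolate will be examined across its growth curve, with pyocyanin treated as a candidate alongside nucleobases despite the washing. Drying appears to release what cells contain at harvest, which need not track what has built up in the broth. Pyocyanin can dominate late exponential cells while contributing little in early growth or from a blue-green stationary culture. Our overnight spectra therefore cannot settle the assignment for other stages.

Cultures will start at optical density 0.15 and be harvested in early exponential, late exponential and stationary phase, at approximately 3, 6 and 24 hours. Colour will be logged but will not guide assignments.

Every harvest will be adjusted to optical density 0.3 and checked by plating. Severalfold differences in cell number can alter the pattern itself, probably through competition for silver, and intensity normalisation cannot repair that.

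Cells from 1 mL will receive three water washes and 80 µL of colloid. Drops of 10 µL will dry on foil for a fixed period between 90 and 180 minutes. We will read the ring with a spot of about 60 µm or average many positions.

Assignments will rest on whole-pattern agreement with standards on our colloid. Guide positions are 663, 735 and 799 cm⁻¹ for guanine-, adenine- and uracil-related bands, and approximately 1350, 1560 and 1600 cm⁻¹ for pyocyanin.

Controls will comprise colloid alone, sterile broth, filtered final wash and supernatant from cells mixed with colloid without drying. Bands shared with the broth or wash will be flagged as possible carry-over. Those found only after drying cells will count as support for release.

We will collect triplicates on three separate days and label each reference with a harvest time that reproduces its features. Six hours is a reasonable first candidate, although some isolates may show nucleobases throughout. The expected timing rests on limited evidence, and any intracellular origin will be reported as inferred. Conclusions will not extend to wet suspensions, supernatants or other substrates.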